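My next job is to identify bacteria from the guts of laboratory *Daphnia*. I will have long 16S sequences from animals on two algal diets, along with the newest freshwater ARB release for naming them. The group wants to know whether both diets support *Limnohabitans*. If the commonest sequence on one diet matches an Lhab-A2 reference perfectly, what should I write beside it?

That label won't give me a genus. In one version of the freshwater database, Lhab-A2 covers both LimD, within *Limnohabitans*, and GKS16, related to *Polaromonas*. Whether later releases share this mixture isn't established, so my default is Comamonadaceae, Lhab-A2.

Since the genus matters here, a workable route is to realign my gut sequences in MAFFT with the tribe's references and named *Limnohabitans*, *Polaromonas*, *Rhodoferax* and *Curvibacter*. I'll check one bootstrapped tree, marking LimD with FukuN55 and PIB-25, and GKS16 with clones GKS16 and JEG.e1. I'll write *Limnohabitans* only for supported LimD placement.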